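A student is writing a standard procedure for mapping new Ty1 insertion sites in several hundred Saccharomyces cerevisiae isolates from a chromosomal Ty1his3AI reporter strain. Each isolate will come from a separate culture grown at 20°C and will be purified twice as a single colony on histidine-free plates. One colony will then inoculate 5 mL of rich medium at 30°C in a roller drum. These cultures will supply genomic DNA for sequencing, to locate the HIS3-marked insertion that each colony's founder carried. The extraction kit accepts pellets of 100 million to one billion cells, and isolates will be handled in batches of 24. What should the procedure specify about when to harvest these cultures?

We would ordinarily grow yeast overnight for genomic DNA without worrying about growth phase. What that takes for granted here is that the genome we harvest still represents the founder, although the strain contains an active retrotransposon. The original reporter remains present, and a new HIS3-marked copy could itself move, so we should ask whether extra growth might introduce misleading sites.

For that to matter, one secondary insertion would have to occupy a substantial share of the culture. Ty1 transposition is rare per cell even at 20°C and is much reduced at 30°C. A colony inoculum already contains something like a million cells or more, so any event in the tube starts as a tiny minority, and ten or so doublings offer little chance to take over. The founder's insertion, meanwhile, is in essentially every cell. An event fixed during colony purification would be different, but harvesting earlier could not undo it.

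We can dismiss marker loss in rich medium on similar grounds, since an integrated copy is lost only through infrequent recombination. Stationary cells do have tougher walls, but overnight cultures are routine material for yeast extraction. Catching log phase would mean tracking 24 unequally inoculated tubes, with no improvement in locating junctions.

That leaves us with the kit's capacity. An overnight rich-medium culture typically reaches around one to three hundred million cells per mL, so the whole tube could approach or exceed the limit. Taking 2 mL gives roughly 200 to 600 million cells, leaving room for variation between isolates in both directions.

We should specify harvesting after overnight growth, about 16 to 24 hours, when cultures are dense, taking all 24 together and pelleting 2 mL of each. No growth-phase target or individual density readings are needed. We can be very confident that timing within this window will not change the mapped insertion.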